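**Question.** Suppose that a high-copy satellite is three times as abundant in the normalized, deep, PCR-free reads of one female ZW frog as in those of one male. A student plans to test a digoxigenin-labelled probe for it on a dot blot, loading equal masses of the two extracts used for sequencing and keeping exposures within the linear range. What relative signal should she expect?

**Model answer.** The ratio lumps together every site in each of just two genomes, so it cannot say where the difference arises. The extra copies could be on W or in a polymorphic autosomal cluster. That would matter if she were predicting which chromosome a FISH probe would light up, or how other females would behave.

Her blot, however, also measures total copies, and does so in the very same DNA. An autosomal excess binds the probe just as a W excess does, so both explanations give one prediction. She should run the blot as planned, and expect the female dot to be roughly three times as strong after background subtraction.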